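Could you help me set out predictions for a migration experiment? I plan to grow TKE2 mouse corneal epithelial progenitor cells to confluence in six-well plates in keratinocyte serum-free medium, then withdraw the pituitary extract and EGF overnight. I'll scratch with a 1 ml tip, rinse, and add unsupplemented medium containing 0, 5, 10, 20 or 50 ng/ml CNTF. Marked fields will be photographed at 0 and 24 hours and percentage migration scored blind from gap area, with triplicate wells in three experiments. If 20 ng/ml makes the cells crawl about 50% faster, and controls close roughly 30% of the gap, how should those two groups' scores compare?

While the gap remains open, the area covered is proportional to how far the edges advance. A 1 ml tip leaves a scratch roughly 1 mm wide, so 30% closure means about 150 µm per edge. Cells crawling 50% faster would cover about 225 µm, still well short of meeting.

Could CNTF fill that extra space by increasing cell numbers? These cultures are confluent and deprived of their main mitogens, so division will be slow, and cells stimulated back into cycle would need much of the 24 hours to divide. Late divisions would add little to the advance of the edge. A healthy sheet should also lose few cells over this period, leaving little room for a survival effect. Closure will mainly reflect crawling.

With similar starting widths, expect **about 45% migration at 20 ng/ml versus 30% in controls**, a difference of 15 percentage points or 1.5-fold, leaving about 55% and 70% of the respective gaps open.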